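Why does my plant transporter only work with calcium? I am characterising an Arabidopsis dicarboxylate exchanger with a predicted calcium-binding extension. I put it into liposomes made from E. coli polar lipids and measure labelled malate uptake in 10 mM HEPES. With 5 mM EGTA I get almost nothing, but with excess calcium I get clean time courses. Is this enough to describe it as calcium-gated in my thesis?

Not yet, because a transporter with no calcium site could behave the same way. Your lipids carry negative charge, and in such dilute buffer, removing divalent cations can abolish uptake, probably by making the liposomes unstable. Adding calcium reverses that.

Give the lipids magnesium instead:

1. Treat buffers with Chelex at 3 g/L before adding magnesium.
2. Strip the protein for 30 minutes in 50 mM each of EGTA and EDTA. Desalt into 5 mM EGTA, omitting EDTA because it would capture magnesium.
3. Reconstitute with about 3 mM ultrapure MgCl₂ added.
4. Compare EGTA against 1 mM free calcium at matched pH, holding free magnesium near 1.5 mM in both, including columns and washes. Use a chelator calculator for the totals.

Also test the protein with its extension deleted. If that needs calcium too, the extension is not the explanation, and you should raise magnesium until its calcium-free uptake plateaus. Call it gated only if the wild type still responds while the deletion and a folded calcium-site mutant do not, using initial rates per mole incorporated.

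The evidence for this artefact comes from one mitochondrial carrier, so let your own controls decide.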